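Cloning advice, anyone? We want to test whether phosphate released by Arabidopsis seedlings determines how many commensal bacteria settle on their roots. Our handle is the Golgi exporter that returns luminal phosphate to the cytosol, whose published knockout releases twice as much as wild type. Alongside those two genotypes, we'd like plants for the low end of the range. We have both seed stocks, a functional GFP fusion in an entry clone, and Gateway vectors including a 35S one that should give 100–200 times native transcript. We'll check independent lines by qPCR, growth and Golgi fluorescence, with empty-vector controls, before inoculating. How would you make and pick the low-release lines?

The twofold knockout effect gives a rough idea of how much extra exporter you need. In the simplest picture, retrieval competes with secretion for luminal phosphate, and the native protein recovers about half. Tripling its activity would then halve wild-type release, and a fivefold increase would cut it to a third. Phosphate leaving by other routes would make those gains smaller. Either way, most of the available benefit comes within the first severalfold increase.

A 100 to 200-fold increase in transcript goes far beyond that. Protein won't necessarily rise in proportion, but even a fraction of that load could crowd a small compartment, back up in the ER or spill into later membranes. The risk is disturbed Golgi function or phosphate handling, leaving release unchanged or even higher. Altered secretion of wall polysaccharides could also change bacterial attachment independently of phosphate.

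Your checks would not settle this. qPCR reports transcript, seedlings can grow normally while releasing more phosphate, and bright Golgi puncta can coexist with misplaced protein. At a hundred times native abundance, just 1% elsewhere equals the entire normal complement. The tag itself worries me little because the fusion is functional, and independent lines with empty-vector controls cover insertion and transformation effects.

I would therefore skip 35S and put the fusion under its own promoter in wild type, adding to the endogenous copies in the cells that normally use it. That costs one promoter cloning step. Use your planned checks to shortlist perhaps ten independent lines with about two to ten times native expression, normal roots and clean Golgi signal.

Then pick on phosphate release itself, measured per unit root mass from sterile seedlings in your inoculation medium, beside wild type, empty vector and knockout. Take forward two or three lines that reproducibly release less than wild type. If none does, extra exporter probably cannot supply your low end, and you should run the colonisation comparison with wild type and knockout alone.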